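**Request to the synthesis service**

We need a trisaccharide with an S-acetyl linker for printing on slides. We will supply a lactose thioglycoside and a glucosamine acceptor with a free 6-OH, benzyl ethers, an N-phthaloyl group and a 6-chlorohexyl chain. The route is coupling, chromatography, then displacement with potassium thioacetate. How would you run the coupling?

**Reply**

A sulfur-activated donor and a sulfur-bearing target raise the question of whether the activator could hit the wrong site. For that to happen, both sites must be in the flask with it. When an acceptor already carries a thioester, premixing can give almost no product, probably because the promoter attacks that group too.

Your acceptor, however, ends in an alkyl chloride during the coupling. Its thioester is introduced only after chromatography has removed the promoter, so the two never meet.

We will use the ordinary method: stir both partners over 4 Å sieves in dry dichloromethane, cool, and add NIS with catalytic TfOH. We will follow the reaction by TLC, then quench and purify the chloride for your displacement.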